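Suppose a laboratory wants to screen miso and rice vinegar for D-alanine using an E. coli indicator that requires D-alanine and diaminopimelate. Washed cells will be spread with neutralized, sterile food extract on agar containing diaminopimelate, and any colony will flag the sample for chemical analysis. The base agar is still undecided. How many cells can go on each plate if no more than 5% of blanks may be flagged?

Question 1. Which measurement sets the inoculum, and why might LB mislead?

Answer. It is the frequency, f, of growth without D-alanine. In some strains of this sort, f is roughly ten times higher on brain-heart infusion agar with sucrose and magnesium than on LB. Plate washed, independent cultures on both. Divide selective by fully supplemented counts within each medium, correct for dilution, and confirm colonies by selective restreaking.

Question 2. How does an error in f affect false flags?

Answer. With N viable cells per plate, the chance of a blank showing growth is about 1 − exp(−Nf). A 5% limit requires N ≤ 0.05/f. If f is really tenfold higher, that inoculum flags about 40% of blanks.

Question 3. Would deleting metC justify using more cells?

Answer. LB counts alone cannot justify it, because the deletion's clear benefit there can become uncertain on the sucrose agar. Judge it with D-alanine-free food blanks under the final assay conditions. Meanwhile, set N at or below 0.05 divided by the higher confirmed frequency.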